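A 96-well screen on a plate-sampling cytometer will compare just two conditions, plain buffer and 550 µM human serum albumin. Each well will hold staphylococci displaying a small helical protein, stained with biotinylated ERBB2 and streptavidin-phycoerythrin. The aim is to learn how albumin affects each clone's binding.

1. What should a clone show if albumin does not compete?

Expect more fluorescence in albumin. At this concentration, albumin boosts the signal of clones that go on binding ERBB2.

2. Will the negative wells reveal this?

No. The boost requires target binding, so they stay dark. Put an unrelated protein that binds ERBB2, but not albumin, in both conditions on each plate.

3. How is a clone scored if it gains signal along with that protein?

The gain neither establishes higher affinity nor rules out weak competition. Score it as "binding retained."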